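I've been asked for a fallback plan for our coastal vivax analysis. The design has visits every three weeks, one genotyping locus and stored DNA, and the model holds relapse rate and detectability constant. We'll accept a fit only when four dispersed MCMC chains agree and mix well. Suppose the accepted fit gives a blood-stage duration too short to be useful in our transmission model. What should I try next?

Running the chains longer is what most colleagues would suggest, but an accepted fit will already have passed our convergence checks.

I should look instead at whether the observations mark where one episode stops and its successor starts. When successors can be indistinguishable from their predecessors, a sound sampler can settle on the wrong number of them. More computing adds nothing that would tell them apart.

At our single locus, a relapse can pass for the infection before it, and continued infection can pass for a relapse. The established tendency of these models is to fragment long infections, which pulls down both duration and time to relapse. A short result might therefore have me rebuilding the transmission model around an artefact. Tightening the prior wouldn't show that I had removed it.

My next move is to treat the number as a probable lower bound and find out how much longer the truth could be. I'll simulate our design across durations up to several times the estimate, along with different shapes, detectabilities and relapse rates, leaving the priors alone. Every duration that returns something like our result goes forward to the transmission model, since there is no standard multiplier to apply. I'll also refit without relapses and with alternate visits removed, to see how much depends on the relapse term and the schedule.

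Typing more loci from the stored DNA may help by separating sibling parasites, though identical relapses would remain ambiguous. I'll request it only if simulated multilocus data recover long infections better.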